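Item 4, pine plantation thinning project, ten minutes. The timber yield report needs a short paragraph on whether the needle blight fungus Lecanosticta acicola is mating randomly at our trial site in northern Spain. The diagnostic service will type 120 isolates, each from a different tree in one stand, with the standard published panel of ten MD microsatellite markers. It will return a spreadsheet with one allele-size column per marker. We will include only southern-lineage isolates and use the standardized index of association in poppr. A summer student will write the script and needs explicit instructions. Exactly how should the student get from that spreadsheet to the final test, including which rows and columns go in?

Your test compares the real isolates with shuffled versions in which every marker is inherited independently, so anything besides mating that holds alleles together can mislead it. Mixing lineages would do that, but your restriction removes the problem, provided the service supplies assignments along with allele sizes. Sampling one stand makes geographic subdivision a small concern.

Using different trees does not remove clones, because rain-splashed conidia carry the same genotype between neighbours. Those repeats can produce strong association even when the sexual part of the population mates randomly. Your question therefore needs one row per multilocus genotype. The fungus is haploid, so double peaks suggest mixed cultures or scoring trouble, while missing calls blur which isolates are identical. Invariant markers contribute nothing.

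The columns could also be associated because two markers lie close together on a chromosome. Every isolate would share that fault, and clone correction would leave it intact. A standard panel is not automatically an unlinked one, and I cannot vouch for these positions. Locating the primers in a genome assembly is a small job that avoids discarding markers merely because they give an unwelcome result.

Keep southern-lineage rows with complete, single-allele calls. Locate the primers in the reference genome and, among markers within 100 kb, keep only the most diverse. Drop invariant and nonmarker columns. Import using df2genind with ploidy = 1, apply clonecorrect with strata = NA, set a seed, and run ia with sample = 999. Report rbarD, its P value and genotype count. I am fairly confident in this procedure, but nonsignificance means only consistency with random mating.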